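A bioinformatician would naturally assume that the interaction predictor with the most correct top guesses is best at finding partners. It may merely favour proteins binding themselves, which are much easier guesses. Even fresh experiments confirm its lead, because those pairs are real.

Ecologists face something similar with land cover scores combined from several maps. Disagreement among the maps lowers a site's leading score, so species in badly mapped places can appear to avoid most habitats. Both measures answer to something besides their label, and repeating the measurement will not reveal it.

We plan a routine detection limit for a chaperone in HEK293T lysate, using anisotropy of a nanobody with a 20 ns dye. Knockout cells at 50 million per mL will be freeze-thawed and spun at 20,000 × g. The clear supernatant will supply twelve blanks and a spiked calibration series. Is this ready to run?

Anisotropy likewise rises with any slowing of the probe. Binding corresponds to true partner finding, and drag from the lysate to the easy guesses. All twelve blanks could agree and still sit too high, narrowing the window and making the assay seem less sensitive than it is. Correcting the numbers afterwards cannot recover that window.

The plan needs a digestion. Dissolved DNA and RNA escape the spin and should be suspected ahead of optics, probably because they raise viscosity.

1. Lyse with 5 mM MgCl2 and EDTA-free inhibitors.
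2. Add a Benzonase-type nuclease for 90 minutes at 37 °C, then spin.
3. Compare with lysate incubated without enzyme, and extend digestion until background plateaus.
4. Calibrate in digested lysate, and calculate the limit as 3.3σ/slope, where σ is the standard deviation of digested blanks.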